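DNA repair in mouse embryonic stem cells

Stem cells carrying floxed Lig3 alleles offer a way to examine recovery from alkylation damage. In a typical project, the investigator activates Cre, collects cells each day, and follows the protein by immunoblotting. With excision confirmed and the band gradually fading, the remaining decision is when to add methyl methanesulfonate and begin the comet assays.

A defect measured only after the band vanishes could mistake cell death for failed repair. In chicken DT40 cells, ligation collapses two to three days after LIG3 deletion, yet the band survives into apoptosis.

Instead, follow the fraction of linear plasmid joined by whole-cell extracts, and treat cells between activity loss and rising apoptosis. In DT40 this reaction mostly detects LIG3, although LIG1 and LIG4 sustain repair in intact cells. Evidence elsewhere is mixed, so establish the mouse timing afresh and test specificity with ligase-deficient extracts.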